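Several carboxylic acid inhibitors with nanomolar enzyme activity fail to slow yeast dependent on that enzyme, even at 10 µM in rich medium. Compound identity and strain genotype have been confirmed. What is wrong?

Most likely, the compounds are not accumulating in the cells. Carboxylic acids are largely charged at the pH of rich medium, around 6.5, so they cross membranes poorly, and yeast exports many of those that enter. Failure at 10 µM is common even for nanomolar inhibitors.

I would consider the causes in this order:

1. Uptake is poor. Use synthetic medium buffered to pH 4 to 4.5 with about 50 mM citrate or succinate, which increases the neutral fraction and traps the acid in the less acidic cytosol. Acids with a pKa below about 4 remain mostly charged there, so also try pH 3 if untreated cells grow well. Choose the pH separately for each compound, since acidity may not help them all.
2. Rich medium bypasses the enzyme. If it makes an amino acid, nucleotide or vitamin, yeast extract and peptone may supply the product. This becomes the leading explanation if dependence was only shown on minimal medium. Omit the relevant nutrients.
3. Pumps remove the compounds. Try a strain lacking PDR1 and PDR3, or PDR5, SNQ2 and YOR1. For small acids, also test loss of PDR12, which is regulated separately.
4. There is too much enzyme or competing substrate. Growth may need only a few percent of normal activity, so use a centromeric plasmid with a weak or repressible promoter, and check potency at physiological substrate concentrations.

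The quickest test is one plate comparing rich and minimal medium, each at pH 4.5 and 6.5, with threefold dilutions from about 300 µM. Start at an OD600 of 0.01, hold DMSO at 1% or less, and check for precipitation. A pH effect points to uptake, while a medium effect at matched pH suggests nutrient rescue. Weak acids can be toxic in themselves at low pH, so confirm that inhibition is relieved by the pathway product, target overexpression or a resistant allele.

If nothing works, measure compound in washed cells by LC-MS to separate poor accumulation from failure to inhibit. Simple esters may enter better, provided yeast hydrolyses them. If you only need to rank the inhibitors, stay with the enzyme assay.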